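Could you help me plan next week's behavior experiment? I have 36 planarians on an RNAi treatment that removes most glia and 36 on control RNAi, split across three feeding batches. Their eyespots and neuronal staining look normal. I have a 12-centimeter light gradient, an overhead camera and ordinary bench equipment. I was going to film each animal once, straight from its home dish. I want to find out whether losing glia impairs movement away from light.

Planarians depleted of glia can perform almost normally when rested, yet slow down or fail after prolonged stimulation that leaves controls unaffected. Build your week around testing them before and after such a period.

1. Pilot the conditions in step 3 on spare controls, and soften them if light avoidance deteriorates. The evidence is limited, and equipment varies.
2. Exclude room light, start each worm at the 6-centimeter mark, and film a five-minute baseline.
3. Shake both groups continuously for 20 minutes at 50 to 100 rpm on an orbital shaker, with an LED lamp shining directly on them from 25 to 30 centimeters. This is the essential step, and nobody knows whether less time suffices. Use identical dishes and volumes of planarian water, and check for warming.
4. Film again right away, without dark acclimation. Stagger the dishes so that all have the same short transfer, since the speed of recovery is unknown.
5. Run some worms twice without stimulation to see what repetition alone does.
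6. Record distance from the bright end every minute, so you can tell late arrival from failure. Include worms that never arrive.
7. Test each group's mean against 6 centimeters at minutes one through five, using one-sample t-tests with Bonferroni correction.
8. Compare the groups directly by calculating (knockdown after − knockdown before) − (control after − control before), in a model that accounts for worm and batch. A value below zero indicates that stimulation exposed a deficit.
9. Inspect speed and heading to distinguish sluggish movement from poor steering, then stain the tested animals to verify glial loss.

Expect a smaller effect if many glia remain. If your knockdowns already fail the baseline, shaking will add little. When you write this up, allow that the RNAi may affect other tissues, and treat failed clearance of neurotransmitters or waste as an untested explanation.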